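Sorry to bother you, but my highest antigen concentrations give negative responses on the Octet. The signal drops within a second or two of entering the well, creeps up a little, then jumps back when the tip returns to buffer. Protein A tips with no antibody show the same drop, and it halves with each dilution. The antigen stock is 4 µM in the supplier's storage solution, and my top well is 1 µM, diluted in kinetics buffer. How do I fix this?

This is almost certainly a buffer mismatch, and the fix is to give your baseline, association and dissociation wells the same composition. Your 1 µM well is 25% storage solution, and ingredients such as glycerol or sugars change the refractive index and shift the signal. That explains why the drop is instant, reversible, present without antibody and halved with each dilution. The slow upward creep may be real binding.

The easiest fix is to start lower, if the affinity allows. You only need a top concentration of about ten times KD, so for a KD of 10 nM or tighter, starting at 100 nM cuts the step tenfold and saves antigen.

If you need 1 µM, match the buffers. Get the formulation from the datasheet or supplier, make it without protein, and mix one part with three parts kinetics buffer. Prepare your top well as before, then use this mixture for the serial dilutions, baseline, dissociation and zero-antigen reference. Give the loaded tips 5 to 10 minutes to settle in it, and use the same well for baseline and dissociation. As a quick check, move a bare tip from ordinary kinetics buffer into the mixture, which should reproduce the drop.

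If you can't reproduce the formulation, or it contains enough glycerol to make the wells viscous and slow binding, exchange the antigen using a spin desalting column. Use kinetics buffer without BSA or detergent, remeasure the concentration because you will lose some protein, and then add those back.

Whichever route you take, subtract an antibody-loaded tip in buffer to correct drift, and run the antigen series on reference tips, ideally carrying an irrelevant IgG, to remove any remaining step. You can try subtracting your existing bare-tip traces now. If the creep remains and grows with concentration, it is probably specific binding. If it is the same on both sets of tips, the antigen is sticking, so try 0.05% Tween 20 and up to 1% BSA.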